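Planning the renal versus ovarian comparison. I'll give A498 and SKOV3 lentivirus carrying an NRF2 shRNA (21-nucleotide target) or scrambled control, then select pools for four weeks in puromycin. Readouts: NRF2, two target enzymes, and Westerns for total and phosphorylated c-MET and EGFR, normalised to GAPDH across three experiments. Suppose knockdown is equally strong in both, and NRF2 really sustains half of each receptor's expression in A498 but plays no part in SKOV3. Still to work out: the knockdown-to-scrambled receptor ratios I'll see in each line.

Expect ratios of about 0.5 for both receptors in A498 and about 1.0 in SKOV3. Residual NRF2 will lift the A498 figure: assuming proportionality, 80% knockdown gives roughly 0.6. Phosphorylated receptor should follow total if activation per receptor is unchanged.

Could the single shRNA shift these ratios through partial matches to other transcripts? It would have to hit these particular receptors or their regulators appreciably, whereas most such repression is modest, and nothing here points to a match. A direct hit would also tend to lower the receptor in SKOV3. The prediction stands, with four weeks ample for protein turnover: both receptors roughly halved in A498 and unchanged in SKOV3.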